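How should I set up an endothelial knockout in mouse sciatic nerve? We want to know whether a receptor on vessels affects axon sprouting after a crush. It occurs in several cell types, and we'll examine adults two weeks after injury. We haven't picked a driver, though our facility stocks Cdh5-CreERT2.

Best answer: Whichever you pick, you'll be trusting one marker in a tissue where it may have other owners, whose behavior then gets ascribed to your target. In sex-reversing gonads, for instance, the marker rule for ovarian granulosa cells also captures a distinct supporting population and inflates their count.

In skin, perineurial cells express VE-cadherin and are recombined by Cdh5-CreERT2, and receptor loss in them can change nerve branching. I'd suspect sciatic perineurium too, in which case a sheath effect could pass for a vascular one.

Test candidate drivers with a reporter under your tamoxifen schedule, in intact and crushed nerves. Stain for CD31 and neurofilament, and look for labeled, CD31-negative layers encircling the axons. Choose a line that spares them. If both sheath and vessels lose your receptor with Cdh5-CreERT2, claim only a role in Cdh5-expressing cells.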